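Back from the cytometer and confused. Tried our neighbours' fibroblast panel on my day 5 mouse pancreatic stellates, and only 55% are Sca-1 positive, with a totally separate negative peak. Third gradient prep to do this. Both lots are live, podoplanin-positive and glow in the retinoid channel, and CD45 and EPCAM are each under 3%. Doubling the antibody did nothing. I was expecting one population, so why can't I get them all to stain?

Your staining is probably fine, and the Sca-1-negative cells are most likely mesothelial. These cover the pancreas and can make up a sizeable part of a gradient prep, probably because their density is similar to that of stellate cells. They are podoplanin-positive, lack CD45 and EPCAM, and appear to pass the retinoid gate too, so your other markers wouldn't separate them. A Sca-1-low fibroblast subset is also possible, so confirm before discarding anything.

Go back to the original antibody amount and do the following:

1. Gate on live, single, CD45-negative, EPCAM-negative, podoplanin-positive cells, with a fluorescence-minus-one control for Sca-1. Keep Sca-1 away from the violet and UV channels, where retinoids fluoresce.
2. Sort both fractions and run qPCR for Msln and Upk1b (mesothelial), Dpt and Ly6a (fibroblast), and Acta2. High Msln and Upk1b with little Dpt identifies the negatives as mesothelium, while retained Dpt with higher Acta2 suggests myofibroblastic cells. A 100 micron nozzle is gentler on these large cells.
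3. If they are mesothelial, use the retinoid-positive, Sca-1-positive fraction for experiments. Replate and restain after three to five days to check purity, and compare Acta2 with unsorted cultures, since sorting may activate them.

Without a sorter, co-stain for Sca-1 and the mesothelial marker GPM6A. Do this on your next prep fresh and on days 2 and 5 to see whether the split precedes culture. Keep the serum lot and plating density constant, since Sca-1 responds to culture conditions.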